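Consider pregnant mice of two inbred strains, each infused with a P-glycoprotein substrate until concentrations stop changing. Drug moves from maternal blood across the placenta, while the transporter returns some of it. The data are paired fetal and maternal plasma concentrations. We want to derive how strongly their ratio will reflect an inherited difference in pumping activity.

Between the placenta's two syncytial layers, drug has parallel routes. Crossing two membranes in series, one bearing P-gp, gives permeability Pdiff/2. Gap junctions add Pgj, avoiding the pump. The share exposed to P-gp is therefore

(Pdiff/2)/(Pdiff/2 + Pgj) = 1/(1 + 2Pgj/Pdiff).

Narrow, poorly permeable digoxin should make this small, however well it performs in brain. Bulky, lipophilic paclitaxel should bring it near one, so choose paclitaxel. Only free drug exchanges, so multiply each concentration by its measured unbound fraction before dividing. The junctional route is inferred, so verify sensitivity with an inhibitor.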